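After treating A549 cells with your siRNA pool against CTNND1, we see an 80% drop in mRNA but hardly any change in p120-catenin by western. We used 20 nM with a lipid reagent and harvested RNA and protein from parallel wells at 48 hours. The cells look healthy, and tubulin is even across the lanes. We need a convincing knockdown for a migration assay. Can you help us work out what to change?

Most likely, 48 hours is too early. An 80% mRNA drop shows that the transfection worked, but existing p120 can take longer to clear. I would check these possibilities in order:

1. The protein needs more time. Keep 20 nM and harvest at 72, 96 and 120 hours alongside a non-targeting control. Seed sparsely enough to keep the cells dividing, which dilutes the protein, and retransfect at 48 to 72 hours if necessary.
2. The blot is saturated, which even tubulin won't rule out. Run 100%, 50% and 25% loads of your existing control lysate beside the knockdown. You can do this today.
3. The antibody detects another protein, or an isoform the pool misses. Try an antibody against a different epitope, and check that the siRNAs target shared exons. Expect multiple p120 bands at roughly 100 to 120 kDa.

If the protein persists at 120 hours with both antibodies despite low mRNA, move to stable shRNA or CRISPR.

Run the migration assay when protein is lowest, aiming for at least 70 to 80% depletion, and blot parallel wells at the start and end. Confirm the phenotype with two individual siRNAs, and count cells so that slower growth isn't mistaken for slower migration. Reduced E-cadherin is a useful supporting sign, since p120 stabilizes it.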